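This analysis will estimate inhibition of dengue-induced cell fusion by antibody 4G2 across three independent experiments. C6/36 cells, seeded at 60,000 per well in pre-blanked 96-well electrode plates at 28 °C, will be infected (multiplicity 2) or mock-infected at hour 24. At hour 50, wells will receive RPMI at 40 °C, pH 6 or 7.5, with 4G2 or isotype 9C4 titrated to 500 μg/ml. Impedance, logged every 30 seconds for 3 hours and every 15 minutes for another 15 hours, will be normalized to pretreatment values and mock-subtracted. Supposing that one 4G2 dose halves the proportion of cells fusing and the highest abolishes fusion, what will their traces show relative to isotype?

Let's follow the signal from its source. After 26 hours of infection, our cells have envelope protein and virions at their surfaces. Acid triggers that protein to fuse neighbouring membranes, and 4G2 interferes by binding its fusion loop. The electrodes sense current passing beneath and between cells, so merging cells and closing gaps should most likely raise impedance at first. Later, syncytia may detach or die and lower it.

Could that indirect readout mislead us? Syncytium size and adhesion also contribute, so half as many fusing cells need not give exactly half the signal. To scramble the dose order, though, the response would have to saturate early or be dominated by cell loss. That is mainly a concern late in the record, and our 30-second sampling captures the initial response.

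Warm, acidic medium and concentrated antibody will also shift impedance without any fusion. Matched mock wells experience those same changes, so subtraction removes most of them, while 9C4 controls for adding immunoglobulin. What subtraction leaves behind is infection-related change unrelated to fusion. We can see that in the infected pH 7.5 wells, and it should be modest over the first few hours.

At pH 6, then, we expect isotype wells to show the full fusion deflection at every dose. The 4G2 dose that halves fusion should give an intermediate trace, roughly half the size above the no-fusion baseline. The highest dose should remove the deflection, leaving a trace near zero after mock subtraction, apart from any drift shared with infected pH 7.5 wells. At pH 7.5, the two antibodies should look alike. We would estimate inhibition from the early peak or area and report the potency as impedance-derived.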